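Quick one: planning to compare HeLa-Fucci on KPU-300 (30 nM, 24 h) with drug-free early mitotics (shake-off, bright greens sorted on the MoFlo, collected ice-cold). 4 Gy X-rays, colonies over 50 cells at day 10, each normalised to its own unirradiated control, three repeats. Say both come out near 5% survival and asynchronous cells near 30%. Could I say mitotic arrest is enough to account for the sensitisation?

The comparison depends on the sorted cells representing ordinary early mitotics, so I'd first consider whether shaking and sorting sensitise them. Any loss of plating efficiency from handling divides out against their own unirradiated control. Only an interaction with radiation remains. Going from 30% to 5% is sixfold, or about 1.2 versus 3.0 in natural-log kill, so handling would need to act like a large extra dose to explain it. Brief shear and chilling are unlikely to do that, whereas mitotic HeLa cells are well known to be that much more radiosensitive.

Timing is the next issue. Mitosis lasts roughly an hour, comparable to a sort, so warm cells could escape into G1. Ice-cold collection largely stops that, provided they stay cold while waiting and are irradiated promptly. Green fluorescence alone would include G2, but the preceding shake-off supplies the mitotic selection. If 5% of the colony-forming cells were interphase contaminants surviving at 30%, they would contribute about 1.5 percentage points. That could blur a close match, but not the sixfold effect.

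On the drug side, 24 hours is about one HeLa cycle, enough for most cells to reach the block. Prolonged arrest will kill some, and normalisation means you are measuring only those still able to form colonies. If these were mainly cells that had escaped arrest, survival should drift towards 30%, so a result of 5% argues against that. Just seed enough: at an illustrative 10% plating efficiency, 10,000 cells would give about 50 colonies after irradiation.

So yes, with those results you could say that accumulation in early mitosis is sufficient to account for the sensitisation at 4 Gy under this schedule. Drug-free mitotics reproduce the effect, so no additional mechanism is needed, although the match wouldn't exclude a small extra contribution from the drug.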